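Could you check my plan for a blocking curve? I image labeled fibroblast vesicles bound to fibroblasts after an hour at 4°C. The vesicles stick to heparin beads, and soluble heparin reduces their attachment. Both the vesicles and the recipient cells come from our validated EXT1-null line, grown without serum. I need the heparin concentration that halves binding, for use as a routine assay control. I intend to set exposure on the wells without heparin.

Your signal comes from vesicles that remain attached after washing, so a blocker makes wells dimmer than the untreated control. Exposure chosen on that control becomes a problem when an experiment removes native heparan sulfate. That polymer can obstruct even heparin-sensitive vesicles, and digesting it from fibroblasts or their vesicles can roughly double binding or more. The direction varies among labs and needs checking wherever the polymer is present.

Your EXT1-null line cannot build heparan sulfate chains, however, and it supplies both surfaces. There is no such barrier to remove, so go ahead as planned.

Set exposure with untreated wells comfortably below saturation. Apply equal vesicle counts across a heparin dilution series, including wells without vesicles for background. Wash, fix, and image everything identically, using one threshold per experiment. Divide background-corrected fluorescence by nucleus count, normalize to untreated wells, and fit an inhibition curve. Read off the concentration giving 50% of control, and repeat with independent preparations. Report that value as the potency of heparin in this assay.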